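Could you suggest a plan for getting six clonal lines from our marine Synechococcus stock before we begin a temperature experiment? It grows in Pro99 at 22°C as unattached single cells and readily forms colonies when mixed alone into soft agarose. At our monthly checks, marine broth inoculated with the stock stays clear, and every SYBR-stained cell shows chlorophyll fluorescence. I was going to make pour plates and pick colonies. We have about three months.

Your clear broth and the absence of stained cells without chlorophyll indicate that the stock is already free of heterotrophs, so go ahead with pour plates.

Pour plating causes trouble in mixed cultures, where colonies often remain contaminated, probably because bacteria swim to them through the soft gel. Those cultures call for dried spots on a membrane, with live helper bacteria underneath. Your stock has no detectable bacteria to exclude, and it forms colonies without helpers.

1. Count an exponentially growing culture and prepare tenfold dilutions.
2. Mix the cells into your usual soft agarose once it has cooled to your normal pouring temperature. Aim for roughly 30, 300, and 3,000 cells per dish, with replicates.
3. Incubate at 22°C under your usual light, allowing up to about six weeks.
4. Pick a dozen well-separated colonies from the sparsest plates into 200 µL of medium each, which leaves you some spares.
5. Scale up six lines, then repeat your broth and staining checks to catch anything introduced during handling.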